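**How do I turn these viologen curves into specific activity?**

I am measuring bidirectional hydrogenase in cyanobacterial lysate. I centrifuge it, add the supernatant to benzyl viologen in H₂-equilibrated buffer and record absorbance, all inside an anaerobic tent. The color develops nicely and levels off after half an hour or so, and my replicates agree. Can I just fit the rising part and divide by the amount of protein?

**Best answer:** That fit could put your activity about twofold too low, and replicates would all share the error. Excluding air does not necessarily keep this enzyme working in crude supernatant.

Repeat the assay with two additions inside the tent. First, run 0.5 mL through a 5 mL desalting column equilibrated with 25 mL of anoxic buffer, collecting the protein in about 2.5 mL. Second, remeasure protein and adjust to 0.5 mg/mL with 2.5 mM freshly dissolved reduced glutathione. The column lifts the rate, while the thiol helps it last for hours.

Collect about 200 minutes at 545 nm. There may be a lag, so quote the steepest half hour alongside 0–30 and 120–150 minutes. For µmol H₂/min/mg, multiply the blank-corrected slope per minute by assay volume in mL, then divide by (2 × absorbance per mM × mg protein).

The supporting evidence is narrow, so run untreated and column-only portions beside it, plus a thiol-only blank. Also, extracts can reoxidize viologen, so your plateau does not prove that the enzyme died.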